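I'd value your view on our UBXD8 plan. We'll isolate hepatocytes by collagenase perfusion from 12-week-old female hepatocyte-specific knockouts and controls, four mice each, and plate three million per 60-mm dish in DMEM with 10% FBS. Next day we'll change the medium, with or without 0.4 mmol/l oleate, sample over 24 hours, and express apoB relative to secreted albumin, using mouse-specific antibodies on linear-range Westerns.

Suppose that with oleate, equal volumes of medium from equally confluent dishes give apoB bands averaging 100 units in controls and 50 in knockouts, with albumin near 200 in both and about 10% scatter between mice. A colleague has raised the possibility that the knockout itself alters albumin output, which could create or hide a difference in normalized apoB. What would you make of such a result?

Dividing by albumin is meant to correct for differences in the number of secreting cells and the amount of medium loaded. It works as long as albumin output per cell is similar between genotypes, which is why I wondered about the knockout. To manufacture a halving of the ratio, though, albumin would have to double while apoB stayed put.

Here we can see both numbers. Albumin is near 200 in both groups, from equal volumes over equally confluent dishes, and the blots are in their linear range, so saturation isn't concealing a difference. ApoB falls from 100 to 50 before any normalization. The ratios, 0.50 and 0.25, simply restate that, so my worry doesn't apply. Steady albumin also argues against a general failure of secretion, and a twofold difference is well beyond 10% scatter with four mice per group.

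I'd read it as it stands: with oleate, hepatocytes lacking UBXD8 secrete about half as much apoB as controls, and albumin is a sound reference. The dishes without oleate will tell you whether the defect depends on lipid loading.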